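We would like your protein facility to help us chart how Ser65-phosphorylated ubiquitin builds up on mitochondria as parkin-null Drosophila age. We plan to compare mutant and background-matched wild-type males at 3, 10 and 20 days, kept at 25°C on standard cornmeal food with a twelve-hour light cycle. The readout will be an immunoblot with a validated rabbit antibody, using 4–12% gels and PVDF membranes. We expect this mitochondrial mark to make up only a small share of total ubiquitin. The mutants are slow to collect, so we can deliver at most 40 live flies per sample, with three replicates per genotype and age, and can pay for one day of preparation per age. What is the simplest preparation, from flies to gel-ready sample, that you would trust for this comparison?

Your main choice is whether to isolate mitochondria or lyse whole flies. A scarce mitochondrial mark suggests enrichment, but its share of total ubiquitin matters little to a phosphospecific antibody. What matters is the amount per lane and its survival during preparation.

Assuming 0.7 mg per male and 10% extractable protein, 40 flies give 40 × 0.7 × 0.1 = 2.8 mg. Even a fifth of that, 560 µg, comfortably supplies 40 µg lanes. If mitochondria hold an assumed 10–20% of the protein, perfect isolation would enrich only 1/0.2 to 1/0.1, or five- to tenfold, and a crude pellet less. That could rescue a borderline signal, so these sums cannot settle detectability.

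The biology favours you, however. Parkin-null flies retain PINK1 while clearing damaged mitochondria poorly, so the mark should accumulate. Fractionation also gives phosphatases and deubiquitinases time to act, and swollen mutant mitochondria might be recovered less well with age, distorting the very trend you want. Whole lysate cannot prove location, but PINK1 acts chiefly on mitochondria, making it a reasonable proxy.

I would therefore use direct denaturing lysis. Snap-freeze each set of 40 flies, grind them frozen, and immediately add 400 µL of hot 2% SDS in 50 mM Tris, pH 6.8, with phosphatase inhibitors. Heat at 95°C for five minutes, shear the DNA, and spin at 16,000 g for ten minutes at room temperature. Take the liquid beneath the fat, measure protein by BCA, add reducing loading buffer, and store at −80°C. Six samples fit easily into a day. Blot all ages together, normalising the whole smear to total protein.

As one precaution, blot an aliquot of the three-day samples straight away, with a dilution series, to check sensitivity and linearity before the later preparations.

I am fairly confident that you will see a mutant signal above wild type, probably rising with age. Young wild-type flies may fall below detection, in which case report that instead of a fold change.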